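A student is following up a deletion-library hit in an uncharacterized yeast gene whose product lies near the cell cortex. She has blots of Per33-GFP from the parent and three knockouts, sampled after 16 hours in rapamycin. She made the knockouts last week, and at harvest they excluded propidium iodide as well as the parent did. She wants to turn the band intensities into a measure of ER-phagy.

The usual approach measures overnight cleavage, and its flaw is that dying cells distort it. That matters when a library strain owes its health to suppressors and the remake dies. These knockouts are fresh and survived treatment, so the standard endpoint holds.

Each reporter molecule degraded in the vacuole leaves one protease-resistant GFP. Free signal F therefore represents processed reporter, and fused signal U represents the remainder. The processed fraction is F/(F + U), in which lane loading cancels. Divide each knockout's fraction by the parent's. Values reproducibly below one indicate reduced ER degradation.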